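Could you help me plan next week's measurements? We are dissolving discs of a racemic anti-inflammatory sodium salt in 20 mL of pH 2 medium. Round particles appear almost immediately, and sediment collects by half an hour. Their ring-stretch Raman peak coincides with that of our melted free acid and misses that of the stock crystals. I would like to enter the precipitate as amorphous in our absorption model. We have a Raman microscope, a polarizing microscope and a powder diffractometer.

One peak position can belong to both a melt and a polymorph you have never measured, and droplets can crystallize without losing their roundness. Build the week around detecting order directly.

On Monday, record salt, melt and stock crystal references, averaging about five orientations for the crystals.

On Tuesday, sample the disc, suspension and sediment separately at 1, 5, 15, 30 and 60 minutes. Log pH, since a rise may redissolve the precipitate. Immediately rotate each wet sample between crossed polarizers and take full Raman spectra of bright and dark particles. Use these to recognize residual salt and find departures from the melt, including in the C–H region. I would skip second harmonic imaging, because racemates often form centrosymmetric crystals that it cannot see.

Spend the remaining days on repeats, which may yield different forms, and on diffraction. Keep the solids wet if possible, since drying can transform them.

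Model the precipitate as amorphous only for times and locations with a complete spectral match and no detectable order.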